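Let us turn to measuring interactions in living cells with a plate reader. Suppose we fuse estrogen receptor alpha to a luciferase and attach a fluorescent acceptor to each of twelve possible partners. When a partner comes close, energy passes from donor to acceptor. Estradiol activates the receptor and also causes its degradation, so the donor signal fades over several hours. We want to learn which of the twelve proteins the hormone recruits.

Most people would first put MG-132 in every well to save the donor. Yet blocking the proteasome can weaken a real interaction while the donor and your positive control both look better. That happens inside the cell, whatever instrument you use. So run a drug-free time course, and compare acceptor-to-donor ratios for hormone and vehicle early, while enough receptor remains. We have little evidence on how commonly partners are hidden this way. Check for yourselves by rerunning any inhibitor-only negative in neighboring wells with and without the drug.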